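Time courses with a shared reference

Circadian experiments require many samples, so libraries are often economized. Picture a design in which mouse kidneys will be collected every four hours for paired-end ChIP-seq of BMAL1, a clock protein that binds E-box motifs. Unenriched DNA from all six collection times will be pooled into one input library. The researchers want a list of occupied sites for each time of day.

The natural first move is to give MACS2 the pooled input for every sample and regard the results as cleaned. Controls do not always shorten a list, however. In one human liver dataset for the receptor FXR, input brings an approximately eightfold increase at a 0.05 cutoff. Were the pool to act likewise, doubtful peaks could suggest occupancy at hours when little exists.

Call each time point with and without the pool, holding `-f BAMPE -g mm -q 0.05` constant. Discard blacklisted artifact regions and use coordinates to identify peaks gained with the control. A small gain needs no action.

For a large gain, check the pool's sequencing depth and compare E-box frequency in the gained peaks with that in matched random regions. This baseline matters because short motifs often occur by chance. Retain the control when enrichment is clear.

When the gains are largely flat and motif-poor, begin by trying a better input, or no-control lists purged of sites with matching input pileups. Use the alternative throughout the series if it keeps established targets such as Dbp and stands up better to the same scrutiny.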